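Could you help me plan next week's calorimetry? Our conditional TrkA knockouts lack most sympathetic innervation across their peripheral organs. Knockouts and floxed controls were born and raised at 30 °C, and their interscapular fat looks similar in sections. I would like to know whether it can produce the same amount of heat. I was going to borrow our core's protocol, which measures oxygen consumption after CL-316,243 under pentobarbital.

Plan on conscious recordings. With so little sympathetic support, your knockouts probably cannot sustain oxygen delivery under pentobarbital, making competent fat seem weak. Settle them for 90 minutes at 33 °C, inject saline as a handling control, and let expenditure stabilize. Then give CL-316,243 (1 mg/kg subcutaneously) and compare the rise above baseline across roughly minutes 40–180. Because the delivery explanation is unproven, follow up any deficit with respirometry on freshly digested brown fat. Normal respiration, depot mass, and thermogenic proteins would suggest that the limitation lies elsewhere.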